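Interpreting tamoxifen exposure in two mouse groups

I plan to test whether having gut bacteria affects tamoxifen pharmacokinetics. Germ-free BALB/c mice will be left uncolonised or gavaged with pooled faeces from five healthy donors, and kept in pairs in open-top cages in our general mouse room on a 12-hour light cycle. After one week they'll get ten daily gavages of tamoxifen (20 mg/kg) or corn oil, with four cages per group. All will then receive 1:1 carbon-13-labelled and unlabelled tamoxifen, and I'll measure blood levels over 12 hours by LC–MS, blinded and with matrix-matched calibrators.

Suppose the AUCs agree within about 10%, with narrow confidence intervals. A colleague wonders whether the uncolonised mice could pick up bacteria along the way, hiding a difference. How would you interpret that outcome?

Germ-free mice stay germ-free only behind a sterile barrier, such as an isolator or sealed positive-pressure cage, with sterile food, water, bedding and handling. Their empty gut offers no competition to incoming bacteria, so a small inoculum can grow to a dense population within a day or two.

Your colleague's concern is therefore the expected outcome of this design. The mice will spend about 17 days in open-top cages in a general mouse room, exposed to dust from other animals and handled for ten gavages. By the time you measure tamoxifen, the uncolonised group will almost certainly have gut bacteria. Their community may differ from the donor pool, but β-glucuronidase, which can release drug from biliary conjugates for reabsorption, is common among gut organisms. Contamination could thus restore the very activity you meant to remove and push the AUCs together.

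I would interpret the result as similar tamoxifen exposure in mice given human faeces and mice colonised accidentally from the room. It would not show that having gut bacteria makes no difference. That might still be true, but this experiment cannot distinguish it from a masked effect. Blinding, matched calibrators and narrow confidence intervals support the measurement without restoring the missing germ-free comparison.

To answer your question, house the groups in separate isolators or sealed gnotobiotic cages, sterilise the dosing solutions and equipment, and dose aseptically. Check faeces by aerobic and anaerobic culture and 16S qPCR at baseline, during dosing and on the sampling day, and confirm engraftment in the colonised group. Account for cage in the analysis. If the AUCs still agree in verified germ-free and colonised mice, you can conclude that this microbiota has little effect on blood exposure over those 12 hours.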